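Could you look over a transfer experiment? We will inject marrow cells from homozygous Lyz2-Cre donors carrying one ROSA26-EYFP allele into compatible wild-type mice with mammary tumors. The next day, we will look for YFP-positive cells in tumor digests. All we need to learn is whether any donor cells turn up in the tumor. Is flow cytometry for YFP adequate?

Yes, it is. This reporter causes trouble when fluorescent cells are taken to represent a whole population. In one mammary system that includes stabilized β-catenin, it reveals only a fifth or so of tumor neutrophils and about half of tumor monocytes and macrophages, despite better neutrophil coverage in lung and near-total coverage of alveolar macrophages. Experience varies across labs, so anyone counting those populations should define them by surface markers and test labeling locally.

You are asking only whether any cells arrive. Your hosts make no YFP, and unlabeled donor cells cannot cancel a clear positive signal.

Follow the ordinary procedure. Perfuse the recipients to reduce blood carryover, dissociate the tumors, and gate live CD45+ singlets. Set the YFP boundary with an identically prepared tumor from a host given no cells, and use a little donor marrow to confirm the instrument settings. Acquire plenty of events, because arrivals may be rare.

Run the transfer as designed, and take a distinct population above background as evidence that donor cells reached the tumor.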